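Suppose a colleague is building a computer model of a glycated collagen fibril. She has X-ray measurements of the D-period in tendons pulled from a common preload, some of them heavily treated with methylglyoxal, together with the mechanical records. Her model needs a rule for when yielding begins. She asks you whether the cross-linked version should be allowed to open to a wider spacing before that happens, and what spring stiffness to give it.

Each of her measurements comes from X-rays scattering off the fibril's repeating bands, and the spacing of those bands responds to chemistry as well as force. Heavy methylglyoxal treatment can take a nanometre or two off the preload spacing, D₀. A native fibril gains only a little over two on its way to yield.

Now imagine handing her percentage strains. She applies them to a standard starting period, and her simulated fibril reaches a spacing that the real one may never have approached.

So compare D₀ first. If the shift matters beside control extension, plot stress against absolute D and read D at tissue yield, using a 0.2% offset throughout. Taking treated minus control, write Δextension = ΔD_yield − ΔD₀, and put a confidence interval on each term. She should widen the yield spacing only if ΔD_yield supports it.

For her spring, supply the maximum slope of smoothed fibril stress against D, in MPa/nm. Give her each group's starting period too, with strain as an extra. And warn her that matching periods do not prove matching molecular strains.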